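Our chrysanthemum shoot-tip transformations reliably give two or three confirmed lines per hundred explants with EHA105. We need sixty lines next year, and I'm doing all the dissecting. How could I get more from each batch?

I'd try leaf pieces or internode slices from young in vitro plants first, since they're much quicker to cut and many cultivars regenerate well from them. Start on MS with 1 mg/l BAP and 0.5 mg/l NAA.

Your current rate means 2,000 to 3,000 tips, or about 60 weekly for a year, so keep those going while testing changes on split batches:

1. Improve delivery with 100 µM acetosyringone and three days of co-cultivation at 22°C. If expression stays poor in clean, healthy tips, try six days alongside, on barely damp filter paper without agar to limit overgrowth. Impatiens bud clusters can need that long, though chrysanthemum may not benefit.
2. Wound tips in bulk with 10 to 30 seconds of sonication in the inoculum.
3. Allow five to seven days on timentin alone before selection, as chrysanthemum is very sensitive to kanamycin.

Shortlist treatments by reporter expression, because small batches won't reveal differences in line numbers. Regenerating promising shoots again from leaves under selection can also rescue chimeras.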